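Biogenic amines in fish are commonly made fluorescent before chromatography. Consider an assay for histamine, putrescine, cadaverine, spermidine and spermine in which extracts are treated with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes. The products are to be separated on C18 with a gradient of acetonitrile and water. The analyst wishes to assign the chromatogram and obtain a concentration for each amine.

Locate histamine with its own standard, and begin by summing its peaks in both standards and samples. The familiar rule of one peak per fully labelled amine holds for the other four compounds, but histamine gives three, with matching fluorescence spectra and the same doubly labelled mass. They are probably isomers arising from imidazole tautomerism. It is not known whether other labels, other column types or buffered eluents behave similarly.

First, inject each amine separately, with histamine at two concentrations, and include a reagent blank. Monitor the whole gradient at 350 nm excitation and 486 nm emission. Look closely, since histamine's entire response in pure standards is only about a sixth of putrescine's. Select peaks that scale with concentration and do not occur in the blank. Confirm [M+H]+ at m/z 640–641 to distinguish them from impurities and partial labelling.

Second, examine the separation. With 40–80% acetonitrile over 25 minutes, the three peaks cover about eight minutes, and the last follows cadaverine by about half a minute. Calculate that pair's resolution as Rs = 2(t2 − t1)/(w1 + w2), where t is retention time and w is baseline width, and aim for at least 1.5.

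Third, calibrate on A = A1 + A2 + A3. Verify linearity and injection repeatability, expecting an RSD near 4%. The sum gives a linear calibration, although its superiority to a single peak has yet to be demonstrated. It could be biased if the peaks differ in response and their shares vary, so compare those shares in standards and spiked samples.

Finally, allow for fish matrix, which changes calibration slopes even with 1,7-diaminoheptane as an internal standard. Spike portions of extract before labelling, plot area against added concentration, and divide the intercept by the slope. Check recovery too, as it may remain incomplete. Report these standard-addition results, using the sum for histamine and one peak for each remaining amine.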